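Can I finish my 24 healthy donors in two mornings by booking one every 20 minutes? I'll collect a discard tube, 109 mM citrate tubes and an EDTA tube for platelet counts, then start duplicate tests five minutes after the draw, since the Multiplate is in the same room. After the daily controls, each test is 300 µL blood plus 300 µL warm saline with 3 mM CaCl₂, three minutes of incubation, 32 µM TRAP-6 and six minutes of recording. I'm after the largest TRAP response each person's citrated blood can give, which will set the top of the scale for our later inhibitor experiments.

On the instrument, three minutes of incubation and six of recording fit comfortably into a 20-minute slot, with duplicates on parallel channels. The discard tube takes the first blood from the puncture, the EDTA stays in its own tube, and the calcium in your diluent partly offsets the citrate. TRAP-6 at 32 µM is a strong, standard stimulus, so I would not expect dose to limit you.

Consider the platelet, though. It has just been pulled through a needle, exposed to shear and traces of released ADP, and mixed with an anticoagulant that abruptly lowers its calcium. It also comes straight from the influence of endothelial nitric oxide and prostacyclin. Five minutes later it is in your cuvette, and three minutes after that it meets TRAP. Platelets this fresh can be transiently less responsive, which is why Multiplate samples normally rest for about 30 minutes. Having the machine in the same room removes the transport delay that would otherwise supply some of that rest.

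Strong stimulation may overcome part of the effect, and I cannot say how much you would lose. But you want a maximum, and a depressed response could look entirely respectable. Duplicates would agree because they share the same history, and the daily controls would pass because the instrument is working. Later inhibitor samples, which will probably stand longer during preparation and drug incubation, could then exceed your supposed ceiling or make inhibition look weaker than it is.

The wait need not cost you appointments, because tubes can rest while you bleed other people. If draws fall at 0, 20 and 40 minutes, test the first donor at 45, the second at 65, and so on. You still start a test five minutes after a draw, only on blood from two donors earlier, well before ageing becomes a concern.

So book twelve donors each morning, allowing about four and a half hours plus controls. Rest each citrate tube capped and undisturbed at room temperature for 45 minutes, and match that draw-to-test interval in the inhibitor experiments.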